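In at least one E. coli strain growing aerobically in rich broth, the iron chelator 2,2′-dipyridyl increases killing by the membrane-active compound SM10. At 250–500 µM, it leaves roughly 10 to 50 times fewer survivors than SM10 alone and raises the signal from HPF, a hydroxyl radical probe. At 500 µM, it also raises the DNA break signal. Yet dipyridyl alone neither reduces viable counts nor raises HPF signal.

Dipyridyl is usually assumed to suppress radicals, so a lack of rescue is read as evidence that they do not matter. That reading can make you dismiss radicals without ever having suppressed them, and a chelator-only control will not warn you.

**Why does killing increase?**

One unproven possibility is that dipyridyl worsens an iron shortage created by the compound. Alternatively, envelope damage could make cells vulnerable to dipyridyl, with injured cells simply holding more dye.

**Will this happen with my compound?**

Results differ between labs and compounds, so check your own system. In some bacteria, dipyridyl reduces killing by colistin, eugenol or, under some conditions, limonene. It also lowers both HPF signal and killing in E. coli overproducing the porin OmpC.

**How do I check?**

By default, treat a lack of rescue as inconclusive. Measure viable counts and HPF signal for solvent and compound, each with 0, 250 and 500 µM dipyridyl, in three independent cultures with no-dye controls. If dipyridyl raises killing or fails to lower the signal, do not use it as a radical test for that compound. Otherwise, rescue means that radicals may contribute. Unchanged killing suggests they are not required, but only if the signal returns to baseline.

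**How do I decide whether killing requires reactive oxygen?**

Even rescue does not settle this. Both SM10 and OmpC overproduction kill about as well without oxygen, although most of the HPF signal disappears.

Whatever dipyridyl does, compare killing and HPF signal aerobically and anaerobically without chelator. A workable setup uses anaerobic starter cultures, argon-purged broth in sealed vials and an obligate aerobe as a no-growth control. Removing oxygen also changes metabolism, so reduced killing only suggests a role for reactive oxygen. If killing persists while the aerobe fails to grow and little HPF signal remains, conclude that reactive oxygen is not required, without ruling out a contribution in air.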